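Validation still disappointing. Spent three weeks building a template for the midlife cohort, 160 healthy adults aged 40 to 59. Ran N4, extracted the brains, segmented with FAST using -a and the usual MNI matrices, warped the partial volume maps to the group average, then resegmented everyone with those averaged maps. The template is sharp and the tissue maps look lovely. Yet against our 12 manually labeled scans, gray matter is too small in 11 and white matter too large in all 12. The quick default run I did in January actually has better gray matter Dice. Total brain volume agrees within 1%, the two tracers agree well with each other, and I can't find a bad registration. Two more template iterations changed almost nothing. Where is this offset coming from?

My best bet is the -a initialization. It uses MNI priors to set FAST's starting tissue estimates, which can label too much white matter and too little gray. Averaging those segmentations builds the bias into your priors, and resegmenting feeds it back. A sharp template only shows good alignment.

Rerun the 12 labeled scans from identical N4 images and masks with no priors, with -a alone, and with your custom priors. Compare signed volume errors and Dice to see where the offset enters.

- If it appears with -a, check the matrix direction. FAST needs standard-to-input, while the usual registration produces input-to-standard, so good registrations can still give misplaced priors. Invert with convert_xfm -inverse. If the direction was right, drop the MNI initialization.

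- If it appears only with your maps, check their order in -A (CSF, gray, white).

- If it appears without priors, compare preprocessing with January's, particularly N4 followed by FAST's own bias correction, which -N disables. Also confirm that you binarized both runs identically.

Your template remains useful. Rebuild its tissue maps from prior-free segmentations using the existing warps, ideally by decade and leaving out the labeled scans. Resegment with those maps in -A, the template-to-subject matrix in -a, and -P to keep them active, since age matching adds little through initialization alone.

Gray matter Dice may then beat the default, though white may not. If the default still wins, use it. Keep a few labeled scans out of any further tuning for a final check.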